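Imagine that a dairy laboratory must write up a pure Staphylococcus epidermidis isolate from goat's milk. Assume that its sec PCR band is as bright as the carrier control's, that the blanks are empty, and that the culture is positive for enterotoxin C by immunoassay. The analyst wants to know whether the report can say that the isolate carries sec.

Hastily dismissing this band would lose a real carrier, as the origin of bands shows.

A carrier supplies sec with every genome, so it amplifies strongly. Coagulase-negative staphylococci can also give correct bands from template a thousandfold or more scarcer, but those bands are fainter and occur in isolates without detectable toxin. Such cases need qPCR against a single-copy gene and a verified carrier.

Here the band matches the control, and the protein is independently detected. Trace template would not account for that combination. Report the isolate as carrying sec.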